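**Deciding what to replicate**

When several simulations of a cyclic peptide agree on a shape that experiment contradicts, it is tempting to call them converged and blame the solvent model. They may instead all be stuck behind one barrier to backbone rotation. Further identical runs add confidence without exposing the trap, whereas higher temperatures can release it.

Rankings of protein force fields, the equations describing atomic interactions, have a related weakness. Rerunning one protein tightens the error bars but leaves out variation between proteins, which may exceed the difference under test. In both cases, effort goes into repetition while a larger influence stays frozen.

**Worked case**

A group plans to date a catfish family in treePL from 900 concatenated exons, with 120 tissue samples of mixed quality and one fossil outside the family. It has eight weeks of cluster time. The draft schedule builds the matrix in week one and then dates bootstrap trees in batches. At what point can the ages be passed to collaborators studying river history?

The natural stopping rule is to wait until further batches leave the interval unchanged. But these batches have one matrix in common, just as the simulations had one barrier or one protein, and will settle down whatever its faults. The collaborators could then tie a split to a river capture that another reasonable matrix would miss by millions of years.

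Neither a settled interval nor a stable topology shows that an age is stable. In plant data, sequence processing alone can be the larger uncertainty. Whether this holds for catfish needs testing before the handover. Use the first fortnight to prepare two alignments, one codon-aware, each filtered at three thresholds, such as 15%, 50% and 80% of genes per sample. Keep the fishes defining the crown and calibrated nodes. Give each version its own branch lengths, smoothing cross-validation and dated replicates under one calibration. Reserve time to inspect outgroup alignments where intervals fail to overlap, and hand over all six estimates with their range.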